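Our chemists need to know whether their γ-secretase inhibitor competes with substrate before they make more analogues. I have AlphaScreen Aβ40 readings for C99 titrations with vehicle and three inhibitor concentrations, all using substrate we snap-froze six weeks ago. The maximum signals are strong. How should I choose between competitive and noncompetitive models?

That choice hinges on whether Km shifts, so secure the low-substrate data first. Six-week-old C99 can give strong maxima but distorted low points, probably through aggregation, although the evidence is limited. Make new C99 and use it at once, running vehicle and all inhibitor concentrations together. Peptide standards will not expose the problem, so confirm that serial dilutions of your product-poor reactions back-calculate to the same concentration. Then compare the fits. A rising apparent Km with unchanged Vmax supports competition, whereas a falling Vmax with unchanged Km supports pure noncompetitive inhibition.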